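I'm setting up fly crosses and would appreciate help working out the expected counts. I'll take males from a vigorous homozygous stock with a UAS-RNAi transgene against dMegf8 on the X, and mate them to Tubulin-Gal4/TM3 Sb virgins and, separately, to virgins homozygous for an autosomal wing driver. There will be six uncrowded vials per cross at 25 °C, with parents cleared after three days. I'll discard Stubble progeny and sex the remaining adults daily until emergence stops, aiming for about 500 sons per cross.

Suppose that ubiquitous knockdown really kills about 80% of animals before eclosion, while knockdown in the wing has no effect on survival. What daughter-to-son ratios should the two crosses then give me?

Start with who inherits what. Your males give their transgene-bearing X to every daughter and their Y to every son. Once you discard Stubble flies, everyone in the tubulin cross carries Gal4, so daughters have knockdown and sons do not. The same holds in the wing cross, where the homozygous mothers give everyone the driver. Any cost of Gal4 itself is shared by the sexes and should largely cancel.

What does not automatically cancel is the paternal X, which only daughters carry. Its insertion site or leaky hairpin expression could kill some of them without Gal4. However, your stock is vigorous with homozygous females and hemizygous males, whereas these daughters have just one copy opposite a normal X. Even a 10% cost would only move the tubulin ratio from 0.20 to 0.18, and mimicking the whole effect would take a severe dominant defect that is hard to reconcile with that stock. The wing cross also carries the same X, so it would expose such a cost.

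The other difference is developmental timing, since females tend to emerge earlier and knockdown survivors may be delayed. Counting until emergence stops takes care of this, provided you finish before any second generation appears. Ordinary sex differences in survival should be only a few percent in uncrowded vials.

You should therefore expect about 0.2 daughters per son, or 1:5, among non-Stubble progeny of the tubulin cross, which is roughly 100 daughters to 500 sons. The wing cross should give about 1:1, or roughly 500 of each. Because half the tubulin zygotes inherit the balancer, reaching 500 scored sons means rearing roughly 1,600 adults in total, so use extra vials or transfer the parents if six would become crowded.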